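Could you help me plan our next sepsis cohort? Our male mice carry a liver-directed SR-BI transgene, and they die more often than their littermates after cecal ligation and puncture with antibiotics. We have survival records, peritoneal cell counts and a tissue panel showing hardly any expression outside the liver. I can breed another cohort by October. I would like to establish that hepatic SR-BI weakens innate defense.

Mouse survival in sepsis depends on corticosterone, which the adrenals make largely from cholesterol supplied by HDL. Extra hepatic SR-BI can almost empty their stores, probably by diverting that supply, so your tissue panel cannot exclude adrenal insufficiency.

Before October, stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, using about five mice per group. Compare septic corticosterone in about eight per genotype. A rise from baseline may still fall short of the littermates' response.

Most importantly, give both genotypes a steroid arm and a vehicle arm. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Give half doses daily for four more days. Allow 15 to 20 mice per arm for a large rescue, and more to test an interaction.

Judge each genotype against its own vehicle arm, because steroids can close the gap by harming littermates. Rescue together with low lipid and corticosterone supports an adrenal contribution. No improvement points toward other mechanisms.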